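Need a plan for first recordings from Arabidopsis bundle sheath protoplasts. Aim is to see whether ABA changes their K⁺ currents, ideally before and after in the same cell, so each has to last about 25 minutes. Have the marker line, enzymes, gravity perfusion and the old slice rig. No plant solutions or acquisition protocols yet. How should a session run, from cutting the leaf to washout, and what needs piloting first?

I'd record inward and outward K⁺ currents in whole-cell, with five minutes of baseline, ten of ABA and five of washout after settling. Pilot GFP identification, sealing and holding potential first, then perfusion, then 30-minute vehicle-only recordings, because rundown can mimic an ABA response.

As a starting bath, use 10 mM KCl, 1 mM CaCl₂, 2 mM MgCl₂ and 10 mM MES, pH 5.6. For the internal, try 100 mM K-gluconate, 20 mM KCl, 2 mM MgCl₂, 2 mM EGTA, 2 mM fresh MgATP and 10 mM HEPES, pH 7.2. Adjust with sorbitol to about 500 and 520 mOsm respectively. The rig needs a band-pass GFP filter, a clean glass chamber floor, an agar bridge and its heater off.

Peel or finely slice leaves from four- to five-week-old plants, keeping the veins. Digest in about 1.5% cellulase and 0.3% macerozyme in bath with 0.1% BSA at room temperature, sampling every 30 minutes initially to find the shortest useful digestion. Filter through 50 to 70 µm mesh, wash twice at 100 g for two minutes and keep on ice.

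Let an aliquot settle for ten minutes, start perfusion at 0.5 mL/min and patch a labelled cell with a 5 to 10 MΩ pipette. Hold at a command of 0 mV from contact onwards, including between sweeps. These cells can enter whole-cell before a gigaseal forms, and negative holding then often makes the inward current grow until the cell is lost. Allow about ten minutes for the current to stabilize, checking resistance with small steps. If you get stable gigaseals before break-in, try −60 mV and compare drift and survival.

Apply one-second steps from +120 to −160 mV in 20 mV increments, 20 seconds apart, at the end of each phase, correcting for the junction potential in analysis. Between series, pulse to +60 mV every 30 seconds. Filter at 1 kHz, sample at 5 kHz and leave leak subtraction off, since K⁺ channels are already open at the holding potential.

Apply 10 µM ABA with matched solvent throughout, timing its arrival beforehand with dye. Reject cells whose access resistance changes by over 20%, interleave vehicle controls, and rinse and reload the chamber after every exposure. The effect may outlast washout.

If cells won't last, or dialysis seems to abolish the response, compare separate cells preincubated for an hour in ABA or vehicle.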